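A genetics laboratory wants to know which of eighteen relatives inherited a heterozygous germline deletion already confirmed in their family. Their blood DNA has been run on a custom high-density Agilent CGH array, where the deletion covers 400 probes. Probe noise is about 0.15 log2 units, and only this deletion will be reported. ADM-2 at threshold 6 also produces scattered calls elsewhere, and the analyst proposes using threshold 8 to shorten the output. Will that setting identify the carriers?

The answer follows from how an interval earns its score.

1. Each probe compares the sample with a two-copy reference. Losing one copy ideally gives log2(1/2) = −1, and gaining one gives log2(3/2) ≈ +0.58.

2. If each probe has independent noise σ, the mean of n probes has a standard error of σ/√n. The ADM-2 score is roughly the mean divided by that error, so S ≈ |mean log2 ratio| × √n / σ.

3. Length can therefore substitute for amplitude. With σ = 0.15, an ideal three-probe gain scores 0.58 × √3 / 0.15 ≈ 6.7, whereas an artifact of 0.35 over fifty probes would score about 16. Threshold 8 would remove the real gain and keep the artifact. When variants of a few probes matter, one therefore calls at 6 and filters on whether individual probes approach the full single-copy ratio.

4. Here, however, the only variant of interest covers 400 probes. Its expected score is 1 × √400 / 0.15 ≈ 133. Even with its ratio compressed by half, it would score about 67.

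5. For a carrier to fall below threshold 8, the absolute mean would have to be under 8 × 0.15 / √400 = 0.06. An inherited heterozygous deletion on a working array lies far beyond that. No relevant variant sits between the two thresholds, so the stricter setting costs nothing.

The analyst should go ahead as proposed, with no need for an added filter on individual probes. Run ADM-2 at threshold 8 with centralization and GC correction. For each relative, look for a loss that matches the family's known boundaries and has a mean near −1, and check that the region sits near zero in the others. Then confirm reportable results independently, for example by qPCR, as usual.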